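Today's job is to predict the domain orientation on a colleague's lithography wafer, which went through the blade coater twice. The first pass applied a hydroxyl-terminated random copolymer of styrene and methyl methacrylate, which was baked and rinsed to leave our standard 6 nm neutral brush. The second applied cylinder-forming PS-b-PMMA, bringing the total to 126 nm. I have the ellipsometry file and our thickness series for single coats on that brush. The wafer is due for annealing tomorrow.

I should subtract the brush and look up 120 nm in our usual series. I would predict differently for two stacked block copolymer coats, since each can apparently form domains before they merge and retain that orientation through annealing. But this first pass laid down a random copolymer, which forms no microdomains and is also beneath every reference film. There is just one layer that can order. I will report the orientation for a 120 nm single coat, use the same anneal as the references, and image it as normal.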